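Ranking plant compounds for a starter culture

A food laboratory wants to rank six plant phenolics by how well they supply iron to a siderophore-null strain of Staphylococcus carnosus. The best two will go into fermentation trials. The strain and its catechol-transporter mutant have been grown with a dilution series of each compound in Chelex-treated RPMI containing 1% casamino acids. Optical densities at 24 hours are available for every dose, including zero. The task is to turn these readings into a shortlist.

A ranking depends on its zero-dose control, so examine that first. Commercial casamino acids can contain catechol-like compounds that bring iron in through catechol transporters. The parent may then grow at zero dose while the mutant fails. With little room left for improvement, useful compounds can rank alongside useless ones. Chelex strips metals and cannot be trusted to remove organic carriers.

Establish a sound baseline as follows.

1. Grow washed parent and mutant cells without phenolics, with and without casamino acids, each with and without about 20 µM FeCl₃.
2. Suspect a carrier if the supplement favors the parent and iron closes the gap. Confirm by complementing the transporter. A gap that survives added iron suggests another defect.
3. Use plain RPMI if possible. If yield is inadequate even with iron, add filter-sterilized purified amino acids, covering auxotrophies, at the lowest level giving good iron-replete growth. Validate this substitute by the same comparison.
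4. If casamino acids must stay, reserve one lot and titrate an iron-withholding agent until the parent grows only when given a known usable catechol. Start with 0.05–0.2% heat-inactivated horse serum and 50–200 µM norepinephrine, and repeat for each organism and lot.
5. Accept the medium when both strains grow poorly without ligand, both grow with excess iron, and norepinephrine rescues only the parent.
6. Repeat the dilution series. For each strain and dose, calculate gain = blank-corrected OD with compound − blank-corrected OD without it.

Rank the compounds by the parent's gain at matched doses. Credit the transporter wherever that gain shrinks in the mutant and returns with complementation.

Evidence for the carrier is limited to two staphylococcal species, and its identity, concentration and prevalence among suppliers are unsettled, so step 1 is needed for your own stock. Watch the pH as well, because acidic cultures can bypass the transporter by importing ferrous iron.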